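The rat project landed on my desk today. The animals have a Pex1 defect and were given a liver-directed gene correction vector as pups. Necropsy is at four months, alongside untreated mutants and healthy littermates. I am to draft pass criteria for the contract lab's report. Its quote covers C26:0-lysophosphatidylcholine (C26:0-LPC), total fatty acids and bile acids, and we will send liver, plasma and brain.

I cannot simply require everything to normalize, because each assay samples a pool with different sources and turnover.

The criterion most likely to fail a good treatment is C26:0-LPC. I will predict no reduction, even in liver, and exclude it from the pass decision. Total C26:0 sums chains released by hydrolysis, so it can recover while this minor species stays high. Phospholipid remodeling, clearance or supply from uncorrected tissues might be responsible.

Phytanic and pristanic acids are dietary and should normalize in liver and plasma. Hepatic C27 bile acid intermediates are made locally and should normalize too. Total C26:0 is mostly endogenous, so I expect near-normal liver, unchanged brain and only a mild fall in plasma.

I will base passing on the responsive markers that separate our controls, each scored as (untreated − treated) / (untreated − healthy) with a confidence interval. High LPC would point to inadequate correction only if editing, ABCD3, histology or those lipids also looked poor.

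All this is borrowed from one mouse model with short follow-up. Splitting each liver between the assays will show me whether rats behave likewise.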